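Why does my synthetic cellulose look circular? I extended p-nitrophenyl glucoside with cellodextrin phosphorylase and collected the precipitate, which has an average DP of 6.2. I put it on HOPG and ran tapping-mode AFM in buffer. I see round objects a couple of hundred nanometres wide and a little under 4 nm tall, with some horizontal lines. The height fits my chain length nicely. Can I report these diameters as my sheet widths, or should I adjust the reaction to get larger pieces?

Images like yours come from the material and its support together: on HOPG, these oligomers present soft circles that the tip struggles to track, hence the lines. Don't report those diameters or change your reaction yet. Thickness is nearly the same on mica, where you should see rigid sheets, so matching your DP says nothing about width.

Take the same batch at about 4 mg/mL in water and put 60 µL on 1 cm² of just-cleaved mica. Give it 16 hours to dry at room temperature. Rinse with deionised water, clear the droplets with gentle carbon dioxide, and ring the mica with nail polish. When that hardens, add 220 µL of 50 mM sodium acetate at pH 5.0. Use minimal force with a soft, sharp probe, and profile only lone sheets whose trace and retrace match.

The support effect is not extensively documented, but your two sets of images will let you check it. Say that your sizes refer to dried, rehydrated material on mica, as this recipe hasn't been compared with dilute or never-dried deposition.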